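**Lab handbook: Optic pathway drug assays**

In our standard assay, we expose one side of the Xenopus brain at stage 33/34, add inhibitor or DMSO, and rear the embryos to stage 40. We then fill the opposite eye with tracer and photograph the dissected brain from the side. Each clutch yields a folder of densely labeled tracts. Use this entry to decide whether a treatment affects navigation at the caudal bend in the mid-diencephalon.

1. **Divide the tract's greatest width beyond the bend by its width at the bend.** Many axons may stop here while their neighbors continue, leaving angle, length and tectal arrival normal. Thinning reveals the loss.
2. **Measure coded images, perpendicular to the tract.** Set landmarks, edge rules and the search endpoint on pilot controls, so expectations cannot move your lines.
3. **Include every good fill.** An innervated tectum does not exclude stalling. Score zero if axons reach the bend but none pass. List tracts that fall short separately, since they never faced the choice.
4. **Compare with DMSO siblings.** Expect controls near 1. Do not convert ratios into percentages stalled, because width only approximates axon number.
5. **Inspect both widths and the axon tips.** Spreading at the bend mimics a stall, and spreading afterward masks one. Scattered tips call for a later time point to test for slow growth.
6. **Log angle, straying and bundling separately.** An entire tract can turn wrongly without narrowing.
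7. **Follow hits with brain-only dominant-negative electroporation and sema3a and slit1 assays.** Bathing affects both axons and their surroundings.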